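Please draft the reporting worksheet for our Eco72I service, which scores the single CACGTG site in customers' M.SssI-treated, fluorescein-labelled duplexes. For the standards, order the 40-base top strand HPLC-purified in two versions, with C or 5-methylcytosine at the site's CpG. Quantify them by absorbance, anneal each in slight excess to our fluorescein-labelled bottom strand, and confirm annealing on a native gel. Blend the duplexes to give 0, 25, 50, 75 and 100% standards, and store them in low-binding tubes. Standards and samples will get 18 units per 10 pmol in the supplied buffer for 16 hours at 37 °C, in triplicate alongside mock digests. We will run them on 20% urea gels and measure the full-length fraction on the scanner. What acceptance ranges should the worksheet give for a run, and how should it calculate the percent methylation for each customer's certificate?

My calculation depends on the standards resisting Eco72I as the customers' DNA does. M.SssI methylates the CpG on both strands, but my 100% standard has a methylated top strand paired with an unmethylated bottom strand. I am not sure how well that protects the site through 16 hours with 18 units. Even a nick in the labelled strand would count as cleavage on a urea gel. The blends could still give a beautifully straight line, only with too shallow a slope, and every certificate would then overstate methylation.

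A full-length band can also survive without any methylation. Weak enzyme would show in my 0% standard, and the excess top strand and native gel cover unannealed label in the standards. Mock digests reveal degradation already in a sample. None of these, though, would expose an inhibitor or poor annealing in a customer's tube. The long digest should overcome mild inhibition, but it cannot be relied on to cut single strands, so annealing is my larger remaining worry.

I will order a labelled bottom strand with 5-methylcytosine at the site for the methylated duplex, and include customer samples on the native gel, requiring at least 95% of their label in duplex. The worksheet will define F as full-length signal divided by full-length plus product signal, normalized to the matching mock. It will fit F against the standards' percentages and calculate percent methylation as (sample F − intercept)/slope. My provisional limits, to be revisited after the first runs, will be F at most 0.05 for the 0% standard and at least 0.95 for the 100%, intermediate standards within five percentage points of nominal, mocks at least 95% intact, and triplicate standard deviations within three points. Certificates will give the mean and standard deviation as methylation measured by Eco72I protection, to which hemimethylated sites may contribute.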